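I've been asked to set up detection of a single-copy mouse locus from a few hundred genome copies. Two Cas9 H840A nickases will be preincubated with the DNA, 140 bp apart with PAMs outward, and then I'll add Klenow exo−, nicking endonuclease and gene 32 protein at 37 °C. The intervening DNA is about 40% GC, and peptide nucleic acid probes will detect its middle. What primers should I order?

I'll trace the strands first. The proteins that open the two starting points are still around when copying begins, so each start is also a possible barrier to synthesis from the other end. A copy that ends at a barrier lacks everything beyond it, including any sequence meant for the next primer.

Klenow leaving the left flap apparently stops at the inner edge of the right Cas9. Its product then offers nothing to the right primer's flap-binding segment. If I simply matched the flaps and added a few bases, I'd be counting about 16 pairs that can't form, while gene 32 protein weakened the remainder. I'd get linear copying and probably blame the low input.

So the 3′ overhang has to hold unaided. Each primer gets a 5′ nicking-site tail, then the complement of protospacer positions 16 to 1, where 1 is farthest from the PAM. That segment needs little tuning, as anything from 40 to 56 °C serves. I'll continue into the flank until those added bases alone have a nearest-neighbor Tm above 50 °C, a cutoff known from practice. At this GC content I'll budget for 20–25 bases. Before ordering, I'll draw each first-round strand ending at the opposite protospacer's inner edge, and confirm that the other primer still clears 50 °C on it.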